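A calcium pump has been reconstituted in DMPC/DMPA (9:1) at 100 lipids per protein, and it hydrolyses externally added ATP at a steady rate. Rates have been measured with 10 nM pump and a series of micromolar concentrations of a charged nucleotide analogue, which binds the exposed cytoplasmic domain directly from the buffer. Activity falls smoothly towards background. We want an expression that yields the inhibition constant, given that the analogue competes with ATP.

First identify the route to the site, because it determines which concentration belongs in the equation. An inhibitor that travels through the bilayer may need far higher doses in DMPC/DMPA than in native-like lipids, possibly because it penetrates poorly. That would call for titrations in both mixtures. This analogue arrives from water, so the ordinary derivation holds.

Let S and I be the ATP and analogue concentrations. The analogue greatly outnumbers the pump, making its free concentration essentially the amount added. Empty, ATP-bound and analogue-bound pumps occur in the proportions 1, S/Km and I/Ki. Only ATP-bound pumps turn over, so

v = Vmax(S/Km)/(1 + S/Km + I/Ki).

Dividing by the uninhibited rate v0 gives

v/v0 = 1/(1 + I/IC50), where IC50 = Ki(1 + S/Km).

Subtract background, normalize to the inhibitor-free control, and fit IC50. Then calculate Ki = IC50/(1 + S/Km), using Km measured in the same vesicles and checking that simple saturation kinetics describe your ATP range. The existing lipids are suitable.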